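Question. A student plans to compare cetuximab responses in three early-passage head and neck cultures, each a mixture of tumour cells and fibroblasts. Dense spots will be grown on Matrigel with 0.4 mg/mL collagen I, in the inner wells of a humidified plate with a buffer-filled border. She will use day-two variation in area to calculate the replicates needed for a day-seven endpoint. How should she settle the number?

Model answer. Evaporation at the plate edge is a familiar source of scatter, but the filled border and inner wells address it. The weakness lies in using an early reading to vouch for a later one while living cells work on the substrate. Sustained traction can leave a support looking sound for days before it gives way, and replication cannot average out a failure that the wells share.

In this plate the traction comes from fibroblasts activated by collagen, probably acting through integrins. Day two will overstate the assay's reliability, and later shrinkage could be credited to cetuximab, however many wells she uses.

She must fix the culture conditions before calculating anything. Added collagen can bring contraction and gel destruction at around five days, and even her modest dose is not known to be safe. She should spot onto pure Matrigel at 4 mg/mL and obtain invasion with complete endothelial growth medium diluted with an equal volume of fibroblast-conditioned medium. She should then run untreated wells from all three cultures for seven days, confirm that the gels hold, and calculate replicates from the day-seven variation.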